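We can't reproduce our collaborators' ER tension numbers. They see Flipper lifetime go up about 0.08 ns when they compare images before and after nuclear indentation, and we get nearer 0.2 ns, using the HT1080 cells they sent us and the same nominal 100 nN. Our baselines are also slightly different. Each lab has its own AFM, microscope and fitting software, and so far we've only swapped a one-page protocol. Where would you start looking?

I'd start with the probe tips. At 100 nN, a sharp tip may puncture the nucleus while a blunt one compresses it, and even sharp tips differ. Pyramids tend to load the ER more than sharpened cylinders and can raise lifetime again on withdrawal, which would enlarge a before and after difference. The small baseline offset more likely reflects fitting or temperature.

1. Swap probe details, tip images and raw force curves. Compare indentation depth, breakthrough events and cantilever calibration.
2. Fit each other's raw FLIM files, with their instrument responses. If the discrepancy follows the analysis, standardise the model, ER mask and reported lifetime (long component or weighted mean).
3. Compare approach and retraction speeds, hold time and frame timing, especially whether "after" means still pressing or already retracted. Image just before and after retraction to see whether withdrawal adds anything in your cells.
4. Match dish temperature, staining, serum and confluence.

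If the gap persists, measure about 15 cells each using one batch of probes and dye, with a shared osmotic shock as an AFM-independent control.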